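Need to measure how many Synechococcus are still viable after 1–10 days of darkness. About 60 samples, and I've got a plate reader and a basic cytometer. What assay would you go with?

I'd use a most probable number (MPN) regrowth assay in 96-well plates, with total counts from the cytometer. Dark-starved Synechococcus can keep their pigments and membranes after losing the ability to divide, so stains alone can overestimate survival.

For each sample, run eight tenfold dilutions with four replicates, transferring 20 µL into 180 µL of medium. That makes 20 plates for 60 samples, including time zero. Sample from a separate foil-wrapped tube at each time point so the rest stay dark. Keep the plates in a clear, humid box at the usual temperature, starting at 5 to 10 µmol photons/m²/s for two days before returning to normal growth light.

Read fluorescence weekly for three to four weeks, or until no new positives appear. Use excitation/emission around 540/580 nm for phycoerythrin-rich strains or 610/660 nm for phycocyanin-rich ones. Score wells that rise clearly above the blanks on successive reads, and express each MPN relative to time zero.

Try one plate of healthy cells first, because some strains grow poorly when very dilute. If the MPN falls far below the cytometer count, add 1 mM sodium pyruvate to scavenge peroxide, or use catalase if the culture isn't axenic.

This design resolves roughly tenfold differences. If you need to distinguish 80% from 50%, or want same-day results, use SYTOX Green and report membrane integrity. Start with 0.5 to 1 µM for 15 minutes in the dark, excite at 488 nm and read near 530 nm, setting gates with live, heat-killed and unstained controls. Track intact cells per mL, since lysed cells vanish from percentages.

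If you only need to rank treatments, dilute each sample 1:20 in triplicate and time its regrowth to a fixed fluorescence. That takes just two or three plates, though it can't separate death from a longer lag.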